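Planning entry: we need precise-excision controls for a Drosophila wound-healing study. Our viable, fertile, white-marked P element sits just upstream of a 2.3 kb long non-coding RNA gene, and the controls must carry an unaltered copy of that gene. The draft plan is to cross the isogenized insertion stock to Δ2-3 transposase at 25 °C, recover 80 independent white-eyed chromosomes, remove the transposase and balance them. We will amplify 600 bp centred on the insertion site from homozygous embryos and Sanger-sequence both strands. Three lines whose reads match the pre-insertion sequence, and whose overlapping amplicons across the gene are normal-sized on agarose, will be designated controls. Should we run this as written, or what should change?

My sequencing reaches about 300 bp to either side of the insertion, leaving at least 2 kb of the gene checked only by size. Agarose will reveal changes of a few tens of bases or more, but no substitutions. Whether that gap matters depends on how a clean excision arises.

Transposase leaves a double-strand break. End joining usually leaves a footprint, and repair from the sister chromatid copies back some or all of the element. The junction assay will reject both. Restoring the original sequence, with one copy of the 8 bp target, commonly uses the homologous chromosome as template. Conversion tracts can extend a kilobase or more, comparable to the gene itself. By selecting perfect junctions, I am therefore enriching for events that could import the homologue's variants.

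Isogenizing the insertion stock doesn't prevent this, because the homologue in the excising male comes from the transposase cross. At a few differences per kilobase between unrelated chromosomes, this gene could hold several. Variants within the 600 bp would expose conversion, but that stretch may be identical while the rest differs. With a non-coding RNA I cannot assume substitutions are silent, and three independent lines could all have copied the same ones.

Eighty chromosomes should supply enough candidates, and flanking deletions or retained element fragments are already covered. The overlapping amplicons will exist anyway, so closing the gap costs only several more reads per candidate.

I will run the crosses as drafted with one change: sequence the overlapping amplicons across the entire 2.3 kb gene, accepting three lines only if they have the restored junction and match the isogenized parental chromosome throughout the gene. Conversion from the homologue is a risk rather than a certainty, but I am confident that sizing alone cannot establish an unaltered copy.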